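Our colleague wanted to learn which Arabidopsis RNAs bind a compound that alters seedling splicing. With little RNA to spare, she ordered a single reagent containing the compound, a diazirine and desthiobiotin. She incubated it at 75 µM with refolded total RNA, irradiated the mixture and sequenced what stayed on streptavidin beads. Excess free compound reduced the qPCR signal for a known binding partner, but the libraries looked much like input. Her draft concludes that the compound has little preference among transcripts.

The desthiobiotin was already on the probe when the lamp came on. The tag or its linker appears to associate weakly with RNA, and crosslinking makes those encounters permanent. Genuine binding can remain competable while this background hides it in sequencing, so her conclusion is premature.

She should remake the probe with a terminal alkyne and prepare a matching version without the compound. Each goes into 5–10 µg of refolded RNA for 30 minutes, followed by 15 minutes at 365 nm and ethanol precipitation. Only then should she attach the tag, using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. She can then precipitate, denature and capture. Losing roughly half the material is worthwhile even with scarce RNA, because detection depends on contrast with background.

Support comes from one bacterial riboswitch, so she should verify that her known partner is recovered preferentially over two unrelated plant transcripts, and that only the partner responds to competition. Then she can sequence triplicates against the compound-free version.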